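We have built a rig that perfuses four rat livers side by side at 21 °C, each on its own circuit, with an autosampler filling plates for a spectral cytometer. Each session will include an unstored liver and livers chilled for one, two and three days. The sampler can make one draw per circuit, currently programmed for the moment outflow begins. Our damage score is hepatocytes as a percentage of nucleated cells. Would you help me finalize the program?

Move the draw to the end of the run. At startup, your most damaged livers may score far below the moderately damaged ones, because their intact hepatocytes emerge later.

Program each circuit to divert 100 ml, recirculate roughly 400 ml for three hours under matching pressure limits, and sample the mixed reservoir ahead of any rinse. Concentrate at 200 g and stain within an hour, then report your percentage alongside absolute counts. Validation is still slight, so check the group order against aspartate aminotransferase on your rig.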